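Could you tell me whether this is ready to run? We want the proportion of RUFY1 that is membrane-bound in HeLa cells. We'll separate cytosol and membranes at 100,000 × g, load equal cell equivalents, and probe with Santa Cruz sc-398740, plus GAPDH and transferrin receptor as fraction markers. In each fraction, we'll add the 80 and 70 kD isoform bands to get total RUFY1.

Most people would ask about carry-over between fractions, but your markers will reveal that. My concern is that having the right weight is a band's only qualification for entering your sum. Whenever that is so, anything of similar weight gets counted as the target. In preparations of antibody fragments, inactive pairs of heavy chains can pass for the correct heavy–light product on a gel, inflating the apparent yield.

An impostor in your blot would bring its own distribution with it. A cytosolic one would make RUFY1 look less membrane-bound, and one that pellets would do the reverse.

You do need to change the analysis, because the 70 kD band that sc-398740 detects in HeLa is non-specific and outlasts RUFY1 knockdown. I don't know which fraction it enters. Resolve the two bands well, and keep the lower out of your signal and background boxes. Using the 80 kD values only, calculate membrane / (membrane + cytosol), and call it the membrane-bound share of the long isoform rather than of total RUFY1.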